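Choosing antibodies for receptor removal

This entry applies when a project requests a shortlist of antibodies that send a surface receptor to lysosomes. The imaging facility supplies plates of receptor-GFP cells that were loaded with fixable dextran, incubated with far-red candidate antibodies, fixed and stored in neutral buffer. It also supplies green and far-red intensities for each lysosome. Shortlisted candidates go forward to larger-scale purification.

1. Postpone rejecting candidates with GFP-negative lysosomes. Delivered GFP can stay dark even after fixation and neutral storage, so effective antibodies may appear to permit recycling.
2. Incubate duplicate wells for 20 minutes at room temperature in neutral PBS containing 0.25 mg/mL saponin, because permeabilization can reveal hidden tag.
3. Image treated and untreated wells identically in neutral buffer, comparing background-subtracted GFP within dextran outlines. This check matters because evidence for masking is limited, and leftover acidity is only its suspected cause.
4. Shortlist from permeabilized wells, since untreated ones may understate delivery.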